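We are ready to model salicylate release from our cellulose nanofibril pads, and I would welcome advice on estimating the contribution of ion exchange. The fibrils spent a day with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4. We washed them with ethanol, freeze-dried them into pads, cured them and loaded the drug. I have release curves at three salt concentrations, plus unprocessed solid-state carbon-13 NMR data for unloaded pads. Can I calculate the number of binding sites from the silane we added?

The amount added cannot give you that number, and your pads may contain almost no ammonium sites. Ethanol washing after reaction at pH 4 can strip out the silane before it is cured, probably because little has condensed.

First, process the NMR data and compare the 12–33 ppm region with untreated cellulose. If alkyl signals are missing, do not attribute your curves to exchange at ammonium groups.

In that case, prepare new fibrils at pH 8. Use about 60 mmol of silane per dry gram, since lower doses are untested. Give it two hours in water at pH 8, then combine it with the fibrils in roughly 2:1 water/methanol. Readjust the pH and stir for 24 hours at ambient temperature. Wash thoroughly with water, freeze-dry, and cure for one to three hours, starting at 110 °C.

Next, confirm that alkyl signals and a positive zeta potential persist after ethanol washing. Use electron microscopy to look for aggregates, which could affect diffusion.

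Finally, measure the exchange capacity directly, collect new release curves alongside untreated pads, and fit your model with that measured capacity.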